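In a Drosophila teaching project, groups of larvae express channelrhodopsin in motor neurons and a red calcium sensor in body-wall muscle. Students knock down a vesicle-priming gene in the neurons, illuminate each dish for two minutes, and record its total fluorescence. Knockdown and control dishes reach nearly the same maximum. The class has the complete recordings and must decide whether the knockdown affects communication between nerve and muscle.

These traces arise when light drives transmitter release and the muscle converts that input into calcium, so they reflect both release and muscle excitability.

Question 1. Do equal maxima establish equal release?

They do not. In nematodes, even severe priming defects can give ordinary peaks, probably because the muscle becomes more responsive. Continued stimulation exposes the defect, presumably by exhausting usable vesicles.

Question 2. What should the class calculate?

They should subtract baseline and the illumination offset, then divide each recording by its highest value. Next they should plot knockdown minus control and average the scaled signal over a fixed late interval, initially 90–120 seconds. Lower knockdown values across at least three independent replicates indicate greater fatigue. Small or delayed peaks need separate inspection, as they can appear falsely sustained.

Question 3. How firm would the conclusion be?

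It would be provisional. The pattern comes from a few worm alleles, and fly motor synapses use glutamate, so the timing needs checking with a known fly release mutant. Knockdowns usually have milder effects than mutations, and curve shape alone cannot identify the faulty step.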